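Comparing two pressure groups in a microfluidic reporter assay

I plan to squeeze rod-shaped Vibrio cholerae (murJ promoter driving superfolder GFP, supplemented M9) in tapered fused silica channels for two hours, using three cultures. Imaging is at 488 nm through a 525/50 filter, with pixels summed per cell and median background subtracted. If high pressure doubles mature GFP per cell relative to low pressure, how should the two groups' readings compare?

Let's start with what we are counting. Summing pixels over a cell measures its total light, so squeezing the same GFP into a narrower, longer shape should leave the sum nearly unchanged. We are also given a doubling of mature protein, so folding time and oxygen supply are already accounted for.

Could the optics treat the groups differently? High-pressure cells lodge farther down the taper, closer to the silica walls. The refractive index step from about 1.33 to 1.46 reflects well under one percent at normal incidence, though more at grazing angles. Cells roughly a micron thick absorb almost none of their own light. Provided our masks include the blurred edges, we might expect geometric errors of roughly ten percent, whereas erasing the difference would require losing half the signal.

Next we check both ends of the measurement range. Median subtraction removes camera offset and general background, but leaves cellular autofluorescence. If that is a tenth of the low-pressure GFP signal, we get 2.1/1.1, or about 1.9. It would have to equal the GFP signal to pull the ratio down to 1.5, which would take a very dim reporter. At the bright end, even ten thousand molecules in a femtolitre is only about 17 µM, too dilute for appreciable self-quenching, and a twofold range fits easily on the camera at a sensible exposure.

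So we should see the high-pressure group read about twice as bright per cell as the low-pressure group at identical settings, perhaps slightly less because of autofluorescence.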